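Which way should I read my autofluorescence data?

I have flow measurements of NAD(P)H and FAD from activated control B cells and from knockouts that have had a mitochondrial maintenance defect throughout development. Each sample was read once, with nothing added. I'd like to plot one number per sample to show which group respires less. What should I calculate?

Your defect has been present throughout development, so the familiar NADH buildup after acute inhibition may not apply. Such B cells can stay at roughly resting NAD(P)H when activated, scoring higher on FAD/(NAD(P)H+FAD) while respiring less.

Plot that ratio alongside both signals and the NAD(P)H change after oligomycin (try 10 µM, and wait for a plateau). Run unactivated cells of both genotypes too, preincubating all samples for 45–60 minutes with and without glucose. High-scoring, unresponsive cells are probably impaired. Experience elsewhere is mixed, so see whether oxygen consumption agrees.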